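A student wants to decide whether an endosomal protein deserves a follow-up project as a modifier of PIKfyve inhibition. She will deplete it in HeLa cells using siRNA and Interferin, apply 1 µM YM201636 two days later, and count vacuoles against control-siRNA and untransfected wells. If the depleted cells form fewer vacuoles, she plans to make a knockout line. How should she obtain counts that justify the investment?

**1. Which detail puts the decision at risk?**

The inhibitor is going into wells exposed to a transfection reagent. YM201636 precipitates easily in the presence of such reagents, a finding from informal bench work. Which products are affected is unsettled, so she cannot treat Interferin as exempt or count on the two-day gap. Precipitated drug is missing from the dissolved dose, and an underdosed well could pass for a resistant one.

Finding some vacuoles would not exclude this. HeLa cells show a mild response after four hours at 100 nM, so a well could lose nine tenths of her dose and still respond.

**2. How should she treat the cells?**

She should wash before dosing, which works in transfected HeLa cells. First, she dilutes the inhibitor in fresh medium that has had no contact with transfection reagent. Next, she removes the old medium and washes at least three times with complete medium, giving every control the same treatment. She then adds the drug medium and searches for precipitate under the microscope before scoring anything.

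To check delivery, she gives that same drug medium to equally washed mock-transfected and untransfected cells. She counts their vacuoles early, because a saturated response could hide a difference in dose. A mock-transfected well given only vehicle shows her what reagent particles look like.

**3. When do the counts justify making the knockout?**

They do so when delivery looks sound and the reduction is specific to the depletion. Drug precipitate, or a lagging response in mock-transfected cells, calls for resolving delivery and repeating the experiment. If even the untransfected well contains precipitate, she should revisit the stock, dilution or dose, since washing cannot correct those. If the wells are clear, the delivery controls agree, and depleted cells reproducibly form fewer vacuoles than control-siRNA cells, she should make the line.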